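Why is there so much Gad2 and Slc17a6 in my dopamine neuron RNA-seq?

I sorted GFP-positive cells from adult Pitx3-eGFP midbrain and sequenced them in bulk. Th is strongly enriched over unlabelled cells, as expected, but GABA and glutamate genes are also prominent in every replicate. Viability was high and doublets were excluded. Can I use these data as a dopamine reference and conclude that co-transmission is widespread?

Neither follows yet, because those transcripts may come from different cells. Besides classical dopamine neurons, your reporter labels a Slc6a3-low population, about half of which lacks dopamine machinery and looks glutamatergic or GABAergic. Although only around a tenth of labelled neurons in the brain, this population can account for most of an adult sort. Being healthy singlets, they pass your gates.

Repeat the preparation and examine an aliquot by multiplex in situ hybridisation. Score Slc6a3, and count Th-negative cells carrying Nxph4 with Slc17a6, or Gad2 with Slc32a1. The absence of Th matters, because some Th-positive neurons share those markers.

Then score the same groups in age-matched sections across the midbrain, midline included. If a group forms fraction s of the sort and t of labelled cells in tissue, [s/(1−s)]/[t/(1−t)] tells you how strongly isolation favoured it. How much this varies between protocols is not well known.

For the reference, require a Dat-Cre-driven red reporter alongside GFP and recheck purity, or sequence single cells and sum clusters co-expressing Th, Slc18a2 and Slc6a3 per mouse. Mention that both routes leave out Th-positive, Slc6a3-low subtypes.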